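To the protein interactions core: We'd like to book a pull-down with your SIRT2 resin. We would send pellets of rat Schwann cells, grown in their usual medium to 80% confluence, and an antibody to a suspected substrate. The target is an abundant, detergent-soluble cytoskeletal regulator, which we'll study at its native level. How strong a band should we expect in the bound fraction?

Thank you for the details. Abundance is a poor guide when the resin carries an enzyme, because the population it binds best is often just the molecules still awaiting reaction. In a cell with that enzyme at work, they may be a small minority.

Schwann cells have their own SIRT2, so your target could reach us largely deacylated. Be prepared for a heavy input band and a faint or missing bound one, even if it is a true substrate. We are extrapolating from a related sirtuin, where prior deacylation is the probable explanation, so a paired submission is the way to tell.

The useful step has to happen in your incubator, because we can't recover missing acyl groups from a pellet. Please inhibit the cells' sirtuins before collecting them, initially with 10 mM nicotinamide for 24 hours, and send vehicle-treated cells from the same plating too. Reduce the exposure if viability falls. Allow at least 1 mg of protein per condition for bait and tag-only resin, plus extra for inputs and an acylation check. We'll report capture relative to each sample's input, looking for a gain in the treated one.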